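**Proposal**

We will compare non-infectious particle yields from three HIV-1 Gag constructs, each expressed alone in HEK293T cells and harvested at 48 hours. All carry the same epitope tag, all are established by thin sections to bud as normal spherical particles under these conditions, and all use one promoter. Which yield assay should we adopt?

**Review**

The natural choice is pelleting, which names a whole sediment after one ingredient. Such totals flatter a minor ingredient, as when a calcium precipitate of seaweed extract is weighed as alginate despite being largely something else.

With Gag, the serious error arises when a mutant cannot assemble yet still gives a strong band, probably from shed membrane. That is why a domain cannot be declared dispensable without electron microscopy. Here, however, all three constructs are already known to make particles in this very system, and pelleting is suitable for comparing their yields.

Filter the medium, pellet through sucrose, and blot pellets and lysates with the same antibody. Divide each pellet signal by its lysate signal, and express that ratio as a percentage of the ratio for one construct chosen as the reference. I support proceeding on that basis.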